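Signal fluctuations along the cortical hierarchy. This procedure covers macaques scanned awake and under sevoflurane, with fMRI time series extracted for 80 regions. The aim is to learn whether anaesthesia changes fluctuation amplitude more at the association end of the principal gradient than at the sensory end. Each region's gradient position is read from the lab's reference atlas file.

1. Confirm where the positions come from. When gradients are estimated separately for each state and their ranges compared, 10% density with normalized angle can conceal contraction, and cosine and 50–90% density runs should be planned. Here the positions are fixed atlas values. Neither state's data pass through a threshold or kernel, so the ordinary regression below is appropriate.
2. Preprocess both states identically and exclude frames with heavy motion, because movement in awake animals can inflate fluctuations.
3. Convert each regional series to percent signal change and take its standard deviation. This expresses amplitude on a common scale.
4. Subtract awake from anaesthetized amplitude for every region within each animal, so that each serves as its own control.
5. Regress those differences on atlas position, one animal at a time. The slope describes how the drug's effect varies from sensory to association cortex.
6. Test the slopes against zero and give their mean and confidence interval. Use animals as the replicates, because neighbouring regions are not independent.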